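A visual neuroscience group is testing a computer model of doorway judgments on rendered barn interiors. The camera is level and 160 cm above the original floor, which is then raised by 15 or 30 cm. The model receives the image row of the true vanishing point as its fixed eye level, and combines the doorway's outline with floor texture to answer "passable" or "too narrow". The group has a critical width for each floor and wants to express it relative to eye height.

With human viewers, perceived eye level can depart from the vanishing point and move up with a depicted floor, so it has to be measured for each person and scene. This model's eye level is fixed at the true vanishing point. The ordinary geometric denominator therefore applies, as the projection shows.

Let the camera height be C, the floor rise r, the doorway distance D and the image plane distance d. The doorway base lies C − r below the camera. By similar triangles, its image lies below the vanishing point by h = (C − r)d/D.

Eye height in the scene is the image distance from the base to eye level, scaled back by D/d. Because eye level and vanishing point coincide, H = hD/d = C − r.

A doorway of critical width A has image width a = Ad/D, so a/h = A/(C − r).

Divide the three critical widths by 160, 145 and 130 cm respectively, and compare the ratios. A constant value indicates full eye-height scaling. A drift means that scaling is incomplete, perhaps because of the texture input. No eye-level settings are needed.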